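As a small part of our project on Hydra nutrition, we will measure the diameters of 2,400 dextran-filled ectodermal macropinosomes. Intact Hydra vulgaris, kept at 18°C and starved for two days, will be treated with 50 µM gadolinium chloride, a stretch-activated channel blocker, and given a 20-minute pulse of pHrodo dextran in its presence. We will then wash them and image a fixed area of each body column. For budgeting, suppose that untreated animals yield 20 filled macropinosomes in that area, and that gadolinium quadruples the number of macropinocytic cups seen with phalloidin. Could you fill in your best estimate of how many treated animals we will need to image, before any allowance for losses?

The simple calculation multiplies 20 macropinosomes by four, giving 80 per animal and 30 animals. It holds only if four times as many visible cups means four times as many completed, dye-filled vesicles. Phalloidin gives a snapshot, and the number of cups in a snapshot equals their rate of formation multiplied by their lifetime. The dextran pulse counts only those that close.

Faster initiation is plausible, since membrane tension opposes cup formation and blocking stretch-activated channels could release a brake. However, cups that last four times as long would give an identical picture with no extra uptake, as would extra cups that collapse without sealing. Gadolinium is a broad inhibitor of calcium entry and also binds membrane lipids, so it could readily interfere with closure while encouraging cups to form. None of the stated facts excludes this, and a 20-minute pulse leaves little time for delayed cups to finish.

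Detection is a smaller concern. pHrodo brightens on acidification, so the newest vesicles may be dim, but that limitation is already included in the untreated count of 20. Temperature, starvation and the imaged area are presumably shared with that baseline too. Contraction of the body column changes the number of cells in view, but is unlikely to explain a fourfold difference.

The only figure that measures the required objects is therefore the untreated yield. Extra initiation would raise it and impaired closure would lower it, leaving little basis for assuming a substantial net gain. At about 20 filled macropinosomes per treated animal, the requirement is 2,400 divided by 20.

Budget for about 120 treated animals before losses. This is a moderately uncertain estimate, because the additional cups may be slow or fail to close, but the true requirement is more likely to be near 120 than near 30.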